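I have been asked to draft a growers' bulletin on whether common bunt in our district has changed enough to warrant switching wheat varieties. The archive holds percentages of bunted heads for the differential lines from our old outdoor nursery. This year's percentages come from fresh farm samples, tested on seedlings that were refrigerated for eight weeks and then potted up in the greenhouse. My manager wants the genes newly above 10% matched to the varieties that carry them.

I cannot attribute new failures to the fungus when the setting changed too. Even identical spores can appear to defeat extra genes after long refrigeration and indoor growth, so I could steer growers away from sound varieties. Genes shift unequally, which rules out rescaling.

I will request two seasons of replicated, autumn-sown field plots using this year's spores, all differentials and a susceptible check. Only genes repeatedly above 10% there will count as overcome. Meanwhile, the bulletin will call the indoor failures unconfirmed and recommend no switch on their basis.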